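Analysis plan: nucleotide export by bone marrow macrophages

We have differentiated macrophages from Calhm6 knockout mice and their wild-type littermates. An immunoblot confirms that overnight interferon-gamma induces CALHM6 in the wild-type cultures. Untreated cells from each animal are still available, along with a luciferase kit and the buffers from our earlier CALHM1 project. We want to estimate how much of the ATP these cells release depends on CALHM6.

Abundant CALHM6 gives no detectable ATP release on brief calcium removal, probably because it stays inside the cell until recruited to the surface. Our CALHM1 chelation protocol could therefore give a false negative despite the blot. We will instead collect ATP throughout activation.

Resting cells will be plated at 150,000 per well in 48-well plates, in normal calcium-containing medium without chelator. They will receive 50 µg/ml poly(I:C), 100 ng/ml LPS and 1 mM ARL 67156 together, the last to slow ATP breakdown. Unstimulated wells of each genotype will receive only the inhibitor. After three hours at 37°C with no medium change, we will read supernatants by luciferase against nanomolar standards in matching medium.

The endpoint is (stimulated − unstimulated wild type) − (stimulated − unstimulated knockout). Because it may be only around ten nanomolar, we will measure LDH to check for lysis and confirm that spiked ATP survives the incubation. These conditions rest on limited evidence, so a pilot time course will come first. A positive result will show dependence on CALHM6 without proving passage through its pore.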